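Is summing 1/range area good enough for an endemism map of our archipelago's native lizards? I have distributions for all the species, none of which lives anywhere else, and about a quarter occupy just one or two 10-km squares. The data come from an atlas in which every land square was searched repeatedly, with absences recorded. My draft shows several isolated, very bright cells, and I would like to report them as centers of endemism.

Yes, go ahead with 1/A. Take each species' occupied area as A, add up the reciprocals for the species in each equal-area square, and state the cutoff you use for centers, such as the highest-scoring tenth of the land.

Isolated bright cells deserve suspicion when many ranges are merely circles drawn around a specimen or two, with unvisited country all around. Those species usually live more widely than their maps suggest, so their inflated weights pile up wherever somebody happened to collect. Broad-scale maps built from such records need a large constant added to every area before taking the reciprocal.

Your atlas, however, covered every land square repeatedly and recorded absences. A lizard mapped in two squares was looked for in all the others, so its small range is a finding and its high weight is deserved. Adding tens of thousands of square kilometers would give your narrowest endemics almost the same weight as species many times more widespread. Report the bright cells, and describe the atlas coverage in your methods.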